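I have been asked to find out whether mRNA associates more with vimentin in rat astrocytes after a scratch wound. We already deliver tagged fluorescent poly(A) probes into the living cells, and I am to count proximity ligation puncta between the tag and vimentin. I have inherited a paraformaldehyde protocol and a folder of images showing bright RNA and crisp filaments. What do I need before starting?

First I need to settle the fixative. Paraformaldehyde (PFA) can undercount RNA-vimentin contacts while both stains look fine, so that folder cannot validate it. My probes have bound before fixation, which frees me to suit the protein. Methanol should give more ligation signal without noticeable probe loss.

I will allow 15 minutes of recovery in medium after delivery, then use methanol for 10 minutes and acetone for 2, both at the customary −20 °C, followed by three PBS washes. I will titrate antibodies starting two- to twentyfold more dilute than for staining.

The evidence for methanol is narrow, and astrocytes could differ. I will therefore run 1% PFA alongside, with about 30 cells each, and repeat it. From whole-cell stacks I need puncta divided by probe volume, plus the percentage of probe volume overlapping puncta. Under each fixative, untagged probes should give about 0.2% overlap or less, and 6 mM acrylamide for 4 hours should nearly erase the signal. Whichever gives the most specific ligation signal while preserving probe volume and filaments goes into the wound experiment.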